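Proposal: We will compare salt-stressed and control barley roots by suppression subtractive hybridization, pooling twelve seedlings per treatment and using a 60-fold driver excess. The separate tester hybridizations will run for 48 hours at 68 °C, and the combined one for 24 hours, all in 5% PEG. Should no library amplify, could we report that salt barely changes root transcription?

Review: I would not accept that inference. The opening reaction is taken very far, and useful output often peaks well short of the most forceful setting. Chemists see this when quenching the cross-linker glutaraldehyde with lysine hydrochloride: a large excess forms coloured product more slowly than a moderate dose, probably because of the accompanying salt.

Your excess is time, and it acts differently. Two days of annealing depletes the single strands that must later pair into amplifiable hybrids with both adapters. Mixing in unchanged buffer won't restart pairing, so a real salt response could give an empty lane.

A long first hybridization pays off only with a more strongly driven second. With mammalian cDNA, going past about 18 hours at constant PEG can abolish the library, though barley's limit needs checking. Please pilot 8 and 48 hours, each followed by 24 hours at either 5% or 15% PEG, without denaturing again. Adopt whichever condition amplifies reliably and best enriches a spiked tester-only transcript.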